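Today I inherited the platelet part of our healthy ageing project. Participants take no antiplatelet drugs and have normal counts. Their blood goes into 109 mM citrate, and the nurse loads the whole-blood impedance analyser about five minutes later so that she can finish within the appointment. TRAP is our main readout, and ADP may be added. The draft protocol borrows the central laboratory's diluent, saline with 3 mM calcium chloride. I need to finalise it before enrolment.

What matters most here is the nurse's five minutes. The borrowed recipe makes sense for blood that has rested, where adding calcium raises aggregation. In blood this fresh, I should expect its TRAP response to fall short of the rested value by nearly a third. Plain saline already gives its full response by then, and apparently the larger of the two. Copying the recipe would probably cost us the signal it was meant to add.

Here is my plan.

1. I will confirm the actual delay by timing a rehearsal, then fix it in the protocol and have it recorded for each sample.
2. If it really is about five minutes, I will replace the diluent with plain 154 mM NaCl, which is 9.0 g/L.
3. Each test cell will receive 300 µL of warmed saline and 300 µL of blood, followed by three minutes at 37 °C.
4. The nurse will add 20 µL of 1 mM TRAP-6, giving 32 µM, and take the six-minute area under the curve.
5. If we add ADP, that portion will wait 30 minutes and use the calcium diluent. Early ADP responses are low in either solution.
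6. Before enrolment, I will run both diluents side by side on several donors at our working delay and at 30 minutes. At each time I will subtract the calcium result from the saline result for every donor, then calculate the mean and its confidence interval.

That last step matters because the reversal rests on limited evidence from healthy adults, and nobody has established its cause. I also cannot assume an answer at 15 minutes, since the crossover point is unknown.

If appointments could accommodate testing at 30–120 minutes, I would prefer that window and keep the calcium. Either way, our cutoffs need validating under the conditions we actually use.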